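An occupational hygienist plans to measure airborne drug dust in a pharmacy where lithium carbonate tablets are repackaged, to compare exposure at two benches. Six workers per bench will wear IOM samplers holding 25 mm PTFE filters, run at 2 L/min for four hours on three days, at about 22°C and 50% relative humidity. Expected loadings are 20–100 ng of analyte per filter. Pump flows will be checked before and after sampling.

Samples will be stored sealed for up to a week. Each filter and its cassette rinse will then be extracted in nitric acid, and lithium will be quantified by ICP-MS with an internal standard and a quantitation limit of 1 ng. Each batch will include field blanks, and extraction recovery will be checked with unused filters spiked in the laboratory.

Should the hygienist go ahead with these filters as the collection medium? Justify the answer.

A filter is a suitable medium if it catches the analyte, keeps it and gives it up for analysis. Lithium carbonate released from tablets is a solid dust, which PTFE membranes collect efficiently, and the IOM head selects the inhalable fraction at the stated 2 L/min.

Keeping it deserves more thought. Four hours of sampling draws 480 litres of air over a deposit of only 20 to 100 ng. For an organic drug with even a slight vapour pressure, that could strip material away, so that longer sampling would stop adding to the amount retained. Spiked filters that never had air drawn through them would miss such a loss. Lithium carbonate, however, is an ionic salt with effectively no vapour pressure at 22°C, and it does not liquefy at 50% humidity. The deposit should therefore keep building throughout sampling. Chemical change during sampling or a week of sealed storage is no real threat either, because ICP-MS measures the element whatever compound it ends up in.

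Could the filter overload? Even with far more tablet excipient than drug, the deposit should be tiny compared with what a 25 mm filter can carry, and the flow checks would reveal appreciable clogging. Dust that settles on the cassette walls is a real feature of IOM sampling, but the rinse recovers it.

Release for analysis should be straightforward, since the carbonate dissolves readily in nitric acid and PTFE is inert. With no plausible route of loss during sampling, laboratory spikes are a reasonable test of recovery. The expected loadings are 20 to 100 times the quantitation limit. Even if those figures refer to the carbonate, which is about 19% lithium, the lowest is still nearly four times the limit. Field blanks will show any lithium contributed by the filters or handling, and the internal standard corrects for instrument drift and matrix effects.

We can be confident that the lithium measured will reflect the dust sampled at each bench. The hygienist should go ahead with the PTFE filters as planned.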